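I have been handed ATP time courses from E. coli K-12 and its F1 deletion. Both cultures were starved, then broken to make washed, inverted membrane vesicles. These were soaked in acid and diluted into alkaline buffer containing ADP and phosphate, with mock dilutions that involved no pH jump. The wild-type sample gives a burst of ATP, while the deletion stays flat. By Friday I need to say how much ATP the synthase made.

Can I use the deletion as my blank? I would hesitate if these readings came from intact starved cells. There, an F1 deletion can lose substrate-level ATP production as well, so its flat trace might reflect a generally impaired metabolism. I would then need an FO deletion too, and a glucose pulse for every strain, before choosing a background.

But these readings come from washed vesicles. The cytoplasm has been removed from both preparations, along with the glycolytic enzymes and their substrates. The wild type therefore has no working glycolysis that the mutant could have lost, and adding glucose would tell me nothing.

I will do the ordinary subtraction. For each preparation, I will express ATP per milligram of membrane protein, take the change from time zero and remove the change in its mock. That also covers ATP contaminating the ADP or formed regardless of the gradient. Wild type minus deletion then gives the synthase-dependent ATP, which I will report as a result for vesicles under this pH jump.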